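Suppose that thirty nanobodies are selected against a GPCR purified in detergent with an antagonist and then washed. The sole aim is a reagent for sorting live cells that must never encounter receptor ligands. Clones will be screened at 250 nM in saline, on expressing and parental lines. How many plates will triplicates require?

The count depends on whether one buffer suffices, since omitting a supporting component can conceal binding. Proteins stripped of their membrane anchors, for example, can lose real partners in yeast assays. Likewise, some GPCR nanobodies bind cells only with a drug present, and plain staining misses them.

Such a miss matters only if the support could be present when the reagent is used. These cells must remain ligand-free, so the screen reproduces the working conditions, and a clone that needs drug is rightly rejected.

Thirty clones on two lines in triplicate take 180 wells. Use two 96-well plates, with six staining controls on each, and advance the clones that best separate expressing from parental cells.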